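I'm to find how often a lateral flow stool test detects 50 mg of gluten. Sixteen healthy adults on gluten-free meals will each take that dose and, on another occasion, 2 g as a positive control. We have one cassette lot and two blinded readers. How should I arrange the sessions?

Two inputs will pass through one person, and the signal doesn't say which produced it. When material leaves the body in fits and starts, a pause can pass for the end, and whatever follows gets credited to the newest input. Here, leftovers from my positive control could make the cassette look better at catching 50 mg than it is.

By ELISA, stool peptides from 2 g can return after several negative days, a week or more after dosing, at levels typical of a small dose. A less sensitive cassette may miss these, so I should check with extra volunteers given only 2 g and sampled identically.

Meanwhile, I won't take negative stools as proof of washout. I'll start with over a week gluten-free plus negative stools, give 50 mg, and wait about four days before the 2 g. Any positive whose timing fits both doses goes down as indeterminate.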